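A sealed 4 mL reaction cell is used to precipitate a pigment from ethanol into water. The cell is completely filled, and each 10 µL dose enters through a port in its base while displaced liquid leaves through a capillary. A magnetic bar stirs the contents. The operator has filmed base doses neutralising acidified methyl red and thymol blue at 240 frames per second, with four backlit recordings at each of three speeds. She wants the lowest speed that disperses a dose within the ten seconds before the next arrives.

A mixing time reflects how a dose enters the circulation and how quickly that circulation distributes it.

When a drop falls through a height h, it arrives at about √(2gh). In a few millilitres, a fall of a few centimetres can matter as much as doubling the stirrer speed, provided stirring is strong enough. Height and speed must then be measured together. Here, however, the dose enters the base of a full cell. Nothing falls and there is no surface to cross, so an ordinary comparison of speeds is right.

To derive it, let the bar have length D and speed N. Its circulating flow is roughly proportional to ND³, so turning over a volume V takes a time proportional to V/(ND³). If mixing needs a fixed number of turnovers, then t ≈ K/N for this cell. Small vessels can depart from that estimate, so the recordings should decide.

1. Confirm that dose volume and injection rate were constant, and set time zero at injection.
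2. Choose a fixed image region. Uneven composition produces uneven colour, so calculate the standard deviation s of normalised green intensity in each frame.
3. Average s over the last ten frames, once the colour has settled, to obtain the mixed baseline b.
4. Find when |s − b| falls to 5% of its peak and stays below that level. This is the mixing time.
5. Calculate the mean and scatter at each speed. If Nt is roughly constant, use K/N to interpolate.
6. Choose the lowest speed whose time is below ten seconds by a margin comfortably larger than the scatter.

Finally, confirm that setting under repeated dosing with pigment, checking particle size, polydispersity and yield.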